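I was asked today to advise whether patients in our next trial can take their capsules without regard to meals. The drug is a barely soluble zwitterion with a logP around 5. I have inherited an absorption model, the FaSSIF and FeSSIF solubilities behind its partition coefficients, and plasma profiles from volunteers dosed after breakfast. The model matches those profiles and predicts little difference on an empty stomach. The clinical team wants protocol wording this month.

My advice hangs on the fasted prediction, which nothing has tested. If fed absorption is permeability-limited, wrong coefficients would match those profiles too. These came from media without fatty acid, and oleic acid can take away about half of such a compound's fasted solubility. The small food effect could be an artefact.

I need both media remeasured alongside versions containing oleic acid and cholesterol, at 0.53 and 0.027 mg/mL fasted and 6.5 and 0.72 mg/mL fed. I'll request pH 6.5 for fasted and pH 5, 6.5 and 7 for fed, where the shift can change sign.

Then I'll fit the neutral and ionized coefficients in S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W), with aqueous solubilities S0 and Si, bile salt molarity B and W at 55.6 M. Composition appears nowhere, so each pair gets its own fit, starting from fasted pH 6.5 and fed pH 5.

I'll simulate both meal states with both sets. I lean towards the supplemented set, but precedent is slim, so I'll present both and request fasted clinical data before we drop meal instructions.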